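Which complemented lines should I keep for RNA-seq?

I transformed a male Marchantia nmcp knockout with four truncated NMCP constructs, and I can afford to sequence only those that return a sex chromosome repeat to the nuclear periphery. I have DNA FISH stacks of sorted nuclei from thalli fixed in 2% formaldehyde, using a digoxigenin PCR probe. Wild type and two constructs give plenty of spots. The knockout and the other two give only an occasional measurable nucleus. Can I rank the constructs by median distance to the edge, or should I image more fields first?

**Best answer:** Refix before you rank, starting at 0.1% formaldehyde for every line. A fixation that works in wild type can abolish the FISH signal in an NMCP knockout, however abundant the repeat. Your occasional spots may come from the least altered nuclei, so a construct that fails to rescue could look quite normal. More fields would only enlarge that selected sample.

1. Pilot 0.1%, 0.3% and 1% on wild type and the knockout together. Stock volume equals final volume × target concentration / stock concentration, so 40 mL takes 250 µL, 750 µL or 2.5 mL of 16% stock. Use 30 minutes under vacuum and the same temperature throughout.
2. Select intact nuclei in the DAPI channel, then count how many have signal, including faint or diffuse signal. Adopt one concentration that preserves outlines and gives high, comparable detection.
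3. Should the knockout remain dark, hybridize chromosome spreads fixed in 3:1 ethanol and acetic acid. Signal there shows that the repeat is present and gives you reason to reduce the formaldehyde.
4. Verify that the wild-type locus is still compact and peripheral. Also compare nuclear size and shape before and after hybridization, since healthy wild-type nuclei cannot exclude damage confined to the mutant.
5. Fix all four complemented lines and both controls at the chosen concentration, and check detection in each.
6. Measure edge distance and signal volume, and report them with the detection rates. Leave the 2% stacks out of this comparison.

Sequence the lines whose distributions resemble wild type and differ from the knockout under those conditions.

Crosslinks might obstruct denaturation or probe entry, but that explanation is untested. The support for 0.1% is qualitative and limited to one repeat with your type of probe, so let the pilot decide the final value.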